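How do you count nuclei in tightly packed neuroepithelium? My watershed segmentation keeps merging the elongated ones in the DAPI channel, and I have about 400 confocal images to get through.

I would switch to Cellpose and fine-tune it on your own images, as it handles touching, elongated nuclei much better than watershed.

- Try the pretrained model on five to ten representative crops, including the densest regions. Correct every nucleus in the interface, retrain, and repeat until the corrections are minor, usually after several hundred nuclei.
- Use single optical sections, because maximum projections merge nuclei at different depths. For stacks, segment each plane and stitch them, or use 3D mode if your z-steps are about 1 µm or less.
- Check against hand counts on fresh crops from every condition. Agreement within 5 to 10% is usually adequate, provided the error is similar between groups.
- Batch all 400 with fixed settings, ideally on a GPU, and save outline overlays to skim for failures.

StarDist in Fiji or QuPath is a quick alternative if the nuclei are mostly regular ovals, though it struggles with bent ones. If you can't separate the nuclei by eye, software won't do it reliably either. In that case, count manually in randomly placed, fixed-width columns spanning the apical to basal surface, blind to condition. Should you only need marker proportions, a few such columns per organoid may be enough anyway.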